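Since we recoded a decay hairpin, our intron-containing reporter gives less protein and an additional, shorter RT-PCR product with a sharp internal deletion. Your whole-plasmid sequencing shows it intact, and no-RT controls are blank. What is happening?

Most likely, recoding created a cryptic splice site or exposed one that the hairpin used to hide. It can pair with a site from your existing intron or another cryptic site, removing coding sequence and lowering protein. Intact plasmid and blank no-RT controls fit that well.

Sequence the short product and map the junction. GT and AG at the ends of the missing segment, especially with one boundary at your intron's normal donor or acceptor, would strongly support splicing. Look particularly for a new CAG or TAG just after a pyrimidine-rich stretch. Destroy the cryptic site with synonymous changes, targeting the GT or AG itself where possible, or weakening the donor consensus or the acceptor's pyrimidine tract. Run the redesign through a splice predictor such as SpliceAI or MaxEntScan, since a neighboring site can take over, and test it beside the original reporter.

The other candidate is reverse transcriptase skipping across a structured region, which also passes no-RT controls. Suspect this if the junction has short direct repeats and no splice signals. Repeat with a thermostable enzyme at 55 to 60°C, and include in vitro transcribed reporter RNA. A deletion from that template is an artifact, and the protein loss then needs another explanation, such as poorer codons.

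If a point fix fails, try a different recoding with fewer changes, or delete a few codons in frame at the hairpin tip and check that the protein still works. Measure the hairpin's effect with a version that adds no junctions, since transcripts lost to splicing can mask the gain from blocking decay. Don't judge the mis-spliced fraction by band brightness, because PCR favors the shorter product and rapid decay can deplete it.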